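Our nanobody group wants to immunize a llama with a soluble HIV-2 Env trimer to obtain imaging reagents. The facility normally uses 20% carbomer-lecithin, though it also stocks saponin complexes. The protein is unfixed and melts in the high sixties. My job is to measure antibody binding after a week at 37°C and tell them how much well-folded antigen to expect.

My working answer for carbomer-lecithin is possibly none, despite that melting point. It can wipe out binding to unfixed HIV-1 trimers in three days, taking apex and CD4-binding-site epitopes together, while saponin spares around half for a week. I don't know that HIV-2 behaves alike, so I'll test both adjuvants, adding samples at 0, 2, 6, 12, 24, 48 and 72 hours. I'll compare each antibody with its own untreated starting response and run native gels. A lone day-seven reading could be blank, with no clue to when the trimer went.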